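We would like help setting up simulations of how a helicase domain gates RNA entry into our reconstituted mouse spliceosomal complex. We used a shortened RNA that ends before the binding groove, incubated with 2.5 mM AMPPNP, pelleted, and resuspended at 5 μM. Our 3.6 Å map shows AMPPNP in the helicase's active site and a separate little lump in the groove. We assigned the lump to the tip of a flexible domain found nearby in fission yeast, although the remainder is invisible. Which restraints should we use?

A simulation restrained to that lump could show gating only because you tethered a domain to what is really AMPPNP. Your shortened RNA left the groove open to millimolar nucleotide, and some may have remained after pelleting. Just 1% carryover by volume would add 25 μM to your nominal 5 μM. A filled active site does not prevent binding elsewhere.

I would settle the starting model in this order.

1. Compare the lump with the active-site nucleotide. Favor protein if it is domain-sized or connected to the chain, and check that the yeast domain is conserved in mouse.
2. If it is nucleotide-sized, dock AMPPNP first, seeking a stacked base and phosphates near lysine, arginine or magnesium.
3. Refine that model and alternatives, including other additives, in one half-map, and score them in the other.
4. Prepare the complex with AMPPNP omitted or substituted, since nobody knows how often such retention occurs.

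If AMPPNP fits best, report a probable artifact of incubation at 2.5 mM and drop the gating restraints. If nothing fits clearly, leave the lump unbuilt and restrain nothing to it.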